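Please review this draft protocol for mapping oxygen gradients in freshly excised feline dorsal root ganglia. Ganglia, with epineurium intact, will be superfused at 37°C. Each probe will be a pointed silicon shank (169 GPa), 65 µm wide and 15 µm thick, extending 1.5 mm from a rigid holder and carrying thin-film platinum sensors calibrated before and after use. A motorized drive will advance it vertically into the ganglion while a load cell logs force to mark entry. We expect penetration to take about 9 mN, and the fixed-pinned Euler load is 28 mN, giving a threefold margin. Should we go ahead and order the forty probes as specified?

The shank bends most easily through its thickness, for which the second moment of area is 65 × 15³/12, or about 18,300 µm⁴. With a modulus of 169 GPa and a length of 1.5 mm, the fixed-pinned Euler load is indeed 28 mN. Warming to 37°C and adding thin platinum films barely change it, and the axial stress at 9 mN is only about 9 MPa, far too low to crush the shank.

The calculation, however, assumes that the tip cannot move sideways. Peak force comes just before puncture, when the tip rests on a wet, curved, tough sheath over soft tissue. If the tip skates, the sheath shifts or the ganglion rolls, the shank approaches the fixed-free condition. Its critical load is then about eight times lower, at 3.4 mN, well below the expected penetration force.

A sharp point may catch in its own dimple, but that support is only as stiff as the tissue. Carrying 9 mN requires a lateral stiffness of roughly the load divided by the length, or 6 N/m. A guessed tissue modulus of 10 to 100 kPa acting over 100 µm supplies about 1 to 10 N/m, so adequate restraint cannot be assumed. The load cell could also mislead, since slipping or fracture can produce a force drop resembling entry.

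The design should therefore tolerate a free tip. Shortening the shank to 0.5 mm gives about 30 mN but sacrifices most of its reach. Doubling the thickness to 30 µm gives 27 mN at full length, although the larger section may raise the penetration force and compress more tissue around the sensors.

The forty probes should not be ordered as specified, because they carry a substantial risk of buckling before entry. The better plan is to order a few 30 µm probes and measure their penetration force in ganglia mounted as intended, with epineurium intact, before buying the rest.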